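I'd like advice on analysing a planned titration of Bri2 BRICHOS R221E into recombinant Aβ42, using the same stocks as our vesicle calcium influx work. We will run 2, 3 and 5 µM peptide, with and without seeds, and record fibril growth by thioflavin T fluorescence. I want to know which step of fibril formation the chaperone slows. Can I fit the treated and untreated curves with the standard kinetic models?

Yes. BRICHOS R221E misleads when lost calcium influx is used to infer where Aβ42 oligomers originate, because it suppresses the most strongly permeabilising ones even after formation. Your readout is fibril growth, which does not depend on an oligomer's ability to permeabilise a membrane.

Fit the untreated curves globally. Then fit the treated curves, letting primary nucleation, secondary nucleation or elongation vary in turn. Report the step whose change accounts for the seeded and unseeded series, along with how its rate depends on chaperone dose.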